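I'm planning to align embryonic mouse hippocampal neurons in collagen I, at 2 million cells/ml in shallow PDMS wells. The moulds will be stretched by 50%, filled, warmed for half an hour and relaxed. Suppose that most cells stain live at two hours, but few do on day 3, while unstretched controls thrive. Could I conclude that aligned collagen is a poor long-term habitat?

Best answer: Your treatment combines a final structure with the event that produces it, namely compression of a solid containing cells. Such an event can start an injury that kills much later, so that the surroundings get the blame.

In your case, the gel will have set before the mould contracts. That sequence gives just the delayed death you describe, probably because the network transmits stress, although the mechanism is unproven. The early stain cannot clear the procedure, and you would be rejecting a scaffold in which these neurons can grow well.

To test alignment itself, keep the strain and relax the mould as fibrils begin forming, after roughly five minutes at room temperature. Only then warm it for 30 minutes at 37 °C. This timing gives aligned neurites with lasting survival, which you should confirm against your controls on day 3 or later.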